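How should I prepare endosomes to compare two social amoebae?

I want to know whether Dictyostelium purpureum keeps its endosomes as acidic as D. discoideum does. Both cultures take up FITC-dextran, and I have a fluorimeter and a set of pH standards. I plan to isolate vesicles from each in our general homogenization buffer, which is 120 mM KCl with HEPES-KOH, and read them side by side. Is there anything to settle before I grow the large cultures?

The 120 mM KCl is what stands out. Dictyostelium vesicles can clump and lose acidity when isolated in more than about 25 mM monovalent ions. External cations probably exchange for internal protons, which the pump cannot replace in the cold without ATP. You could end up comparing how much each preparation leaked.

Let sucrose provide the osmotic support instead. Use 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Bring it to pH 7.3 with Tris, since KOH would add to the 18 mM potassium and sodium already there. Then treat both species alike.

1. Feed exponentially growing cells 2 mg/ml FITC-dextran for two hours, and wash away free dye.
2. Hold them on ice for five minutes in five volumes of buffer, then push them twice through a 5 µm polycarbonate filter.
3. At 4 °C, spin at 1,000×g for five minutes, 2,000×g for ten and 4,000×g for ten, keeping each supernatant.
4. Collect the vesicles at 20,000×g for ten minutes.
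5. Resuspend in the same buffer plus 1 mM ATP and 10 mg/ml bovine serum albumin.
6. Promptly read the 494/450 nm excitation ratio at 518 nm emission against your standards. Confirm that 2 µM nigericin brings the pH close to that of the buffer.

Never dilute the sucrose, and skip lengthy gradient purification. Either can cost you acidity, and adding ATP afterwards may not bring it back.

The salt limit is approximate, laboratories have had mixed results, and it may not carry over between species. Before interpreting a difference, isolate vesicles from each amoeba at several salt levels with osmolarity held constant, and check both pH and clumping.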